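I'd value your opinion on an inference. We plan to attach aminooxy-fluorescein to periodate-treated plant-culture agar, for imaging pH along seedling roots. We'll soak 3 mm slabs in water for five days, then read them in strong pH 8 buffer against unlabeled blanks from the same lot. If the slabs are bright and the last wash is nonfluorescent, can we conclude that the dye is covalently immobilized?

Agar's own fluorescence is the obvious objection, but your matched blanks account for it.

My concern is that you would be inferring the contents of a solid from the liquid outside it. A wash reports only what escaped during that interval, so very slow release looks much like having nothing left to release.

Purified agarose can keep much of its dye in mobile form after days to weeks in water, probably because the gel network retains it. Agar is largely agarose, so I suspect the same of your slabs, although I can't give you a fraction. You could overestimate coupling, and later read dye loss near a root as acidification.

Test immobility directly by bleaching several 10 µm spots within the gel. Watch each for about 500 seconds, and one for an hour or two. Returning fluorescence indicates mobile dye.

In agarose, that dye becomes undetectable after dissolving 150 mg in 20 mL DMSO, precipitating with acetone and soaking overnight in 200 mL acetone. Try this on a portion of your agar, check that it still gels after drying and recasting, and bleach it beside the water-washed version. Claim immobilization only for material that shows no recovery.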